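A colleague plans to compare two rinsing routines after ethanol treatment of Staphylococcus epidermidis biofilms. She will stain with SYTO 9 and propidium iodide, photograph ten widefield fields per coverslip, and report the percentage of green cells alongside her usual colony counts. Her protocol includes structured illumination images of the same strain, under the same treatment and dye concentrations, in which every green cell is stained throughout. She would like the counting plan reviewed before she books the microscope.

The plan is sound. The thing to look for in a review like this is whether green cells might be hollow. In ethanol-treated staphylococcal biofilms, this dye pair can leave many cells with a green rim around an unstained center. Such cells are probably damaged, yet a widefield microscope can blur them into ordinary green dots, making survival look better than it is. Where they become more common as colony counts fall, they should be tallied separately and scored as damaged.

Laboratories get differing results on this, so each needs to check its own preparation at a resolution that distinguishes the edge of a cell from its middle. The images in her protocol supply that check. They match her strain, treatment and dye concentrations, and the green cells are all filled. She therefore has no rings to miscount, and her plates will support whatever she says about survival.

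She should book the widefield microscope and calculate green cells divided by all counted cells for each rinsing routine, as proposed.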